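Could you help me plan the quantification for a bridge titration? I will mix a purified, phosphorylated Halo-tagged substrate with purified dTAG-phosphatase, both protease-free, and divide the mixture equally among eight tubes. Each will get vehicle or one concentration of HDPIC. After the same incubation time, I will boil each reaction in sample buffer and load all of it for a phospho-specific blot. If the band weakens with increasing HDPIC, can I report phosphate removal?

Phospho-band intensity depends on the amount of substrate in the lane and the fraction carrying phosphate. Your design fixes the amount. Every tube starts with an equal share, there are no cells or proteases to change it, and the entire reaction reaches the gel. A weaker band therefore means that phosphate has been removed.

That reading becomes unsafe when treatment can alter protein abundance. In U2OS cells expressing dTAG-PPP2CA, for instance, HDPIC and PhosTAC7 progressively lower TFEB-Halo without shifting it to the dephosphorylated position. This is why cellular TFEB work should use BDPIC with bromoTAG and dTAG, and why other cellular targets need a total-protein measurement and an inactive-enzyme control. Your tubes offer no such route for losing substrate.

Run the eight reactions on one gel and take an unsaturated exposure. Subtract background, divide each phospho-band by the vehicle band, and plot the result against concentration. The vehicle lane accounts for whatever the free phosphatase does unaided. Use your present reagents, and report the decline as additional phosphate removal in the presence of HDPIC.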